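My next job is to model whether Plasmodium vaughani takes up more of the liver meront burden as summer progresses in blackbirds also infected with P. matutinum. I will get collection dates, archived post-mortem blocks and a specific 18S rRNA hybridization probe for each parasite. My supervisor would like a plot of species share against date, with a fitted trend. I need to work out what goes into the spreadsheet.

Two specific probes need not account for every meront. In co-infected blackbirds this pair can fall short of a genus probe, so a trend in shares of their sum might only track changes in what goes unlabeled.

I therefore need genus counts for each liver. I'll sandwich the two species sections between two genus sections, stain them together and count several corresponding areas. My columns will be V for vaughani, M for matutinum and G for the genus average.

Where ample counts agree, I'll plot V/(V + M). Where the sum runs consistently below G, beyond genus scatter, I'll draw a bar from V/G to 1 − M/G and list 1 − (V + M)/G as unassigned. Sparse livers are inconclusive, and sums above G need cross-hybridization and genus staining checked.

The bars presume specific species probes and virtually complete genus labeling. They are worth trying first, though their reliability in tissue is unsettled. I can't credit the gap to vaughani, since its cause is open too.

I'll claim a seasonal rise only if it survives the least favorable placement of shares within those bars.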